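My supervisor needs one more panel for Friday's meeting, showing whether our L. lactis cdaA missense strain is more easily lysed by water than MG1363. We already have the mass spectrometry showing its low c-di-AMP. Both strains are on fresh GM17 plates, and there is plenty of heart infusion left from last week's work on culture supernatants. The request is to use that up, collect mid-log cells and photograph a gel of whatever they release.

Heart infusion suits checking lysis during growth, but cells raised in it may withstand water and hide the very defect I am after. I will make GM17 overnights, then subculture both strains a hundredfold into glucose-yeast extract with no NaCl added. At an OD600 near 0.5, I will wash equal samples, shock them in water, spin promptly and load the liquid. Salt goes only into extra mutant tubes, at 0.05-0.2 M, to show rescue. I expect the unsalted mutant lane to outshine both MG1363 and those controls.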